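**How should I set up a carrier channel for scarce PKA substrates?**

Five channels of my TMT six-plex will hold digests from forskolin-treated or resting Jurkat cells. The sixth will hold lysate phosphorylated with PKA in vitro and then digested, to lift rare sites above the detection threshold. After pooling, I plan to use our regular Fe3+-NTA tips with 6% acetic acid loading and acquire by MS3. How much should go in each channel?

**Accepted answer**

Begin with 25 µg each, but change how you load. Your carrier bears TMT just as the samples do, and tagged phosphopeptides can miss the resin in a buffer that captures untagged ones. Carrier and samples then vanish in proportion, leaving no warning in their ratios.

Both the tip and the desalted pool should go into acetonitrile-free 0.5% acetic acid, around pH 3. After binding, wash with 1% TFA in 80% acetonitrile, followed by the loading solution. Elute in 200 mM ammonium dihydrogen phosphate and desalt.

The evidence covers few materials, so verify the benefit by dividing a trial pool between the two acid strengths. Dry and desalt the unbound and washed-off material, then recapture it at 0.5%. Taking E as a peptide's original eluate area and F as its recaptured area, E/(E+F) gives a generous estimate of recovery.

Keep phosphorylating before digestion, since trypsin cuts PKA motifs. After MS3, discard peptides whose sample reporters sit at noise or whose carrier-to-sample ratio reaches 100.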